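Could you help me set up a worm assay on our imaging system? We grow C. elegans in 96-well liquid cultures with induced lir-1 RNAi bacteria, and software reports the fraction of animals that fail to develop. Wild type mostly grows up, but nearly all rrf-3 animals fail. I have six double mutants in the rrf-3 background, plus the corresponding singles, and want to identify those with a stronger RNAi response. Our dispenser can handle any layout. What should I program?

Program a pilot with closely spaced doses between half and full strength, replacing the missing RNAi bacteria with empty-vector bacteria. Your clone does little to wild type, so rrf-3 may only narrowly clear the knockdown threshold. A phenotype like that can go from nearly universal to rare when a third of the dose is removed. A standard serial dilution could jump straight over the range you need.

First, bring both cultures to the same optical density. For each 1,000 µL of food, use 1,000, 850, 750, 670 or 500 µL of RNAi culture and top up with vector. Give every well the same total amount of food.

Second, run rrf-3 in replicate wells across those five mixtures. Put one of the doubles in any spare wells.

Third, pick the mixture with the most RNAi culture at which only about 5–20% of rrf-3 animals fail to develop. That may look too feeble, but you are asking only whether the doubles score higher, so there is no need to locate the midpoint.

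Fourth, if one mixture affects nearly everything and the next almost nothing, try the doubles on the weaker one or add a dose between them. Extend below half strength only if failure is still frequent there.

Fifth, place each double and both of its singles on the same plate, fed from the same preparation, since slight dosing differences could mimic a genetic effect. Give every genotype vector-only wells and avoid warm incubation, which can impair some mutants without RNAi. If all strains read near the bottom or all near the top, change the dose and repeat.

Finally, check hits with a second clone that is weak without dilution, such as myo-2. A double that exceeds both singles points to separate pathways only if both alleles are null.

The evidence behind this spacing is sparse, and your clone, induction and liquid format may move the window, so let the pilot decide. Keep wide series for potent clones that fully affect wild type.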